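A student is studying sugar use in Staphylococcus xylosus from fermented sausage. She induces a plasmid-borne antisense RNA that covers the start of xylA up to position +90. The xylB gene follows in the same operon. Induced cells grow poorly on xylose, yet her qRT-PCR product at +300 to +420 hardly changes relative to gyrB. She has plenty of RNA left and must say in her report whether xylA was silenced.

**Question 1. The standard reading of a flat downstream signal is that knockdown failed. What is wrong with it?**

It treats one segment as a stand-in for the whole message. Antisense pairing can remove signal at the bound site while leaving later segments nearly intact. Another downstream product could simply repeat the false negative. This behaviour is sparsely documented, results differ among groups, and some bacteria may clear the entire transcript, so she must compare positions in her own samples.

**Question 2. What should she measure?**

Her key product should have one primer on each side of +90, for example a forward primer near +20 and a reverse near +170. It then reports RNA that remains continuous over most of the bound site. With both primers before +90 she would also amplify the antisense and plasmid, but neither contains the +170 site.

She should retain her old product, add one in xylB, and track the antisense using one primer in transcribed vector sequence and another in the insert. All can be run on the same random-primed cDNA after DNase treatment. Early and late samples are worthwhile because the antisense may decline as cultures age.

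**Question 3. How should she calculate, verify and interpret the result?**

Each product gets its own fraction remaining, 2^(−ΔΔCt), where ΔΔCt = (Ct of product − Ct of gyrB) in induced cells − (Ct of product − Ct of gyrB) in uninduced cells.

Three controls support the new pair. Plasmid without chromosomal contamination should yield no appreciable product. Inducer should make no difference in empty-vector cells. A half-and-half mixture of induced and uninduced RNA, made before cDNA synthesis, should give the midpoint of their linear quantities, which argues against interference by the antisense.

If only the new product decreases, she should report local knockdown. If xylB also decreases, its loss may help explain the poor growth. If none decreases despite antisense production, she needs a xylose isomerase assay before ruling out silencing at translation.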